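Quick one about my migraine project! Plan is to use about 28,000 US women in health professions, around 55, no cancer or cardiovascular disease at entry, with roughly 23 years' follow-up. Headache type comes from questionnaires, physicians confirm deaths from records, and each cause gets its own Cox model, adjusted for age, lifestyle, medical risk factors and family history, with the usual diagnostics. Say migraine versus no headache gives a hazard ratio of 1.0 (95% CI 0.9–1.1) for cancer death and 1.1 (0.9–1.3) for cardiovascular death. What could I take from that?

Let's imagine our conclusion proves wrong despite clean diagnostics, and trace how that could happen. One candidate is competing deaths, since a woman who dies of cancer leaves the cardiovascular analysis. But censoring her then is exactly how we estimate a cause-specific hazard, the death rate among women still alive. For that to misrepresent the comparison of cumulative risks, migraine would need to shift other deaths substantially. Cancer, a major competitor, sits at 1.0, and most initially healthy 55-year-olds will survive 23 years, so we'd expect little distortion.

The other step our diagnostics can't see is the questionnaire. Some women whose migraines stopped years ago may report no headache, pulling the ratios towards 1. They should be a small part of a large reference group, however, so they are unlikely to conceal a big association. Pooling migraine types matters more for how we word the conclusion. For illustration, a ratio of 1.4 in a quarter with aura and 1.0 in the rest averages about 1.1. Our overall estimate would still be right, but it wouldn't describe that subgroup.

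So we can take the results largely at face value: among initially healthy, middle-aged female health professionals, migraine overall shows no clear adjusted association with either cause of death. For cancer, the data argue against a rate difference much beyond 10% either way. For cardiovascular death, they fit anything from 10% lower to 30% higher, so a modest excess remains possible. We'd report these as cause-specific hazard ratios and examine aura separately if it was recorded.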